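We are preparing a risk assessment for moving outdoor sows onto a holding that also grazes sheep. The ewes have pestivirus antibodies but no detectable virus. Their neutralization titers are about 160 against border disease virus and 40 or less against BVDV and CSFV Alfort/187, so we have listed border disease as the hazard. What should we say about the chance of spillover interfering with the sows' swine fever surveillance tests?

Sheep antibodies against a CSFV-related ovine pestivirus can neutralize genotype 2 CSFV strongly while favoring border disease virus (BDV) over genotype 1 strains like Alfort/187. Your hazard is therefore still unidentified, and it could confuse swine fever testing more than BDV would. Before writing, have the panel repeated to endpoint with Diepholz and Catalonia01, both genotype 2, plus the ovine virus if obtainable. Keep BDV only if its fourfold lead survives. If either genotype 2 titer reaches four times those for BDV and BVDV, suspect the related virus and seek official CSFV exclusion.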